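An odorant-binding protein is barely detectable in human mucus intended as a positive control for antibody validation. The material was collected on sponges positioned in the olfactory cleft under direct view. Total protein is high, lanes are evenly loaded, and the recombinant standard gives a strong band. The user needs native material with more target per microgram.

Suspect the sample's origin. Even a well-placed, protein-laden sponge may hold mainly respiratory mucus. Try head-down lavage: run 1 mL of 37°C saline into one nostril of a kneeling donor whose forehead rests on the floor, wait one minute, and collect what drains on standing.

This gives around tenfold better enrichment of the Bowman's gland marker LCN15, but other targets are unproven. Sponge the opposite cleft for comparison, divide each sample's target-to-protein ratio by that of respiratory mucus, and adopt whichever method scores higher, regardless of protein yield.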